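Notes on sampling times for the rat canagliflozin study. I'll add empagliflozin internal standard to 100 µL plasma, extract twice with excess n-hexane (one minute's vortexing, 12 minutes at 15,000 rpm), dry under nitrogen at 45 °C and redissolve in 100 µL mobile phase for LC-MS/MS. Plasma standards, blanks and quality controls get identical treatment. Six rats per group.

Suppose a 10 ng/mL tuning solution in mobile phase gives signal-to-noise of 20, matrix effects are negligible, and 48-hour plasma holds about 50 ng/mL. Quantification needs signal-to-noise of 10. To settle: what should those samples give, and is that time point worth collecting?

Let's start with the best case. We take 100 µL of plasma and finish in 100 µL, so complete recovery gives us 50 ng/mL in the vial. That is five times the tuning solution, or a signal-to-noise of about 100. To reach 10, we need at least 10% recovery.

Can hexane deliver that? Canagliflozin looks fairly lipophilic by its octanol partitioning, but octanol can hydrogen-bond to the four hydroxyls on its sugar, and hexane cannot. The drug is also about 99% protein-bound, and hexane does little to release it. Even with ten volumes of solvent in each extraction, we would need a hexane-to-plasma concentration ratio of about 0.005. With only around 1% of the drug free, that requires the free drug to partition almost evenly between hexane and water, which is unlikely for this glucoside. As a rough estimate, we should expect recovery of a percent or less. Empagliflozin carries the same sugar and will stay behind too. Treating the standards identically corrects for proportional losses, but cannot restore a signal lost in the noise.

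If we switch to an ether, could we still leave behind a large or concentration-dependent fraction and distort the curve? That is much less likely. Tert-butyl methyl ether accepts hydrogen bonds and dissolves the drug well, and at these concentrations neither the solvent nor albumin is near saturation. Recovery should be high and steady, far from the 90% loss that would cost us this time point.

As written, then, we should expect a signal-to-noise of roughly 1 or less at 48 hours, with weak internal standard peaks and failed low calibrators. We should keep the time point but replace hexane with tert-butyl methyl ether or ethyl acetate, first comparing 50 ng/mL spikes added before and after extraction. At roughly 70–90% recovery, we would get a signal-to-noise of 70–90, which is comfortably quantifiable.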